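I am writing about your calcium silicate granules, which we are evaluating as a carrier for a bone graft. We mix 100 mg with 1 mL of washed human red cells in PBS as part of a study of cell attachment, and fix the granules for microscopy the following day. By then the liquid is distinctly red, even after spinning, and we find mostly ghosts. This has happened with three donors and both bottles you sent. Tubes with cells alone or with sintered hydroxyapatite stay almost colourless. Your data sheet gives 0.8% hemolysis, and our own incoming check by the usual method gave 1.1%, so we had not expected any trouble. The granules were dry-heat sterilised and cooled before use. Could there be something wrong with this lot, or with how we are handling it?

The most likely cause is the long exposure, rather than a faulty lot or your sterilisation. Standard hemolysis tests last only one to three hours, often with less material, while calcium silicate keeps reacting with the liquid, so both low figures are compatible with heavy lysis overnight. Alkalinity is the first suspect. The granules release calcium and hydroxide, and 100 mg/mL overnight can overwhelm PBS and push the pH to 10 or above, which lyses red cells. Sintered hydroxyapatite barely changes the pH.

To check this, incubate granules overnight in PBS without cells, spin, and measure the pH. Add cells to one portion of the supernatant as it is, and to another adjusted to pH 7.4, and leave both overnight. If only the first lyses, alkalinity is responsible. If both do, suspect other changes in the dissolved ions. If neither does, suspect contact damage, rinse away fines and avoid continuous mixing.

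For your next attempt, presoak the granules in PBS at about 10 mg/mL, changing it daily until the pH stays below about 7.8 overnight at your working ratio. Then use 10 mg/mL or less, add 25 mM HEPES, and fix after one to two hours if the study allows. Presoaking deposits calcium phosphate on the surface, so include untreated granules at the short exposure for comparison.

For your evaluation, measure hemolysis at both 1 and 24 hours, each with its own saline and fully lysed controls. Closed tubes without plasma probably exaggerate the damage, so late lysis needs follow-up but does not prove harm in a graft.

If lysis persists at neutral pH, please send us the lot number and your readings so that we can investigate.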